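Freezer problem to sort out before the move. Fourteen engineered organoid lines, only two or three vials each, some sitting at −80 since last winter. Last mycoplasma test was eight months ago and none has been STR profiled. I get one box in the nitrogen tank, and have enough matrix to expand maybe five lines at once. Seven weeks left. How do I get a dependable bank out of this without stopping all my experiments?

Bank in three overlapping waves of five, five and four lines, allowing about two weeks each and a spare week.

1. Move existing vials into nitrogen now, on dry ice.
2. Start with irreplaceable lines and those longest at −80. Thaw one vial each with 10 µM Y-27632, always keeping one untouched. Bank lines already growing from your experimental cultures to save matrix.
3. Test each for mycoplasma before freezing, handling it separately until cleared. Send pellets for STR and check the edits, since STR cannot distinguish lines from one donor.
4. Freeze four or five vials per line, as box space allows, two or three days after splitting.
5. Test-thaw one each.

If growth lags, move the lowest-priority lines as original vials and expand them afterwards.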